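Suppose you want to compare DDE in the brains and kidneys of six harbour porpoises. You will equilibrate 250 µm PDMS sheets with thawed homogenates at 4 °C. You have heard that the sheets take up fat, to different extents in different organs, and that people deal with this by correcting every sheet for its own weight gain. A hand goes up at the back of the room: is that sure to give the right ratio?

No, though it is where I would begin. Absorbed lipid carries DDE and inflates your result. Sheets gain about half as much in brain as in the leaner kidney, so fat content misleads you. Weigh before and after, and calculate C = A / [m(1 + Kf)], from blank-corrected amount A, initial mass m, lipid/PDMS partition coefficient K and fractional gain f. This beats a shared value only if those gains are real lipid, reliably weighed. Check them against triplicates, blanks and extractable lipid. Then use individual gains, or organ means where noise dominates.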